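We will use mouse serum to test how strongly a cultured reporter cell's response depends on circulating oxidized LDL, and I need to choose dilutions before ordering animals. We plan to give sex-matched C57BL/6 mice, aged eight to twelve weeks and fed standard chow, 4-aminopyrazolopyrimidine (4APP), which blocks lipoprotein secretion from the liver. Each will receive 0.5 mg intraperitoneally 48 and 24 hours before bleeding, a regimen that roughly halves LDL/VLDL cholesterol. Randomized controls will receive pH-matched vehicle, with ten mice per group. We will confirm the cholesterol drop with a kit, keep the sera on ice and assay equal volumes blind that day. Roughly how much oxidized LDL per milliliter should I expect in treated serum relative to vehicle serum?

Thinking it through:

Halving LDL/VLDL cholesterol would halve oxidized LDL only if the oxidized share stayed constant. That share is a small part of the total, and its concentration depends on how quickly particles are oxidized and removed. The cholesterol kit measures neither, so we need to consider what else 4APP does to these mice.

Blocking secretion traps lipid in the liver, and 4APP is an adenine analogue that can cause fatty liver and liver injury. Stressed, fat-laden tissue favors lipid peroxidation and inflammation. Meanwhile, fewer fresh particles enter the blood, so those remaining may be older and have had longer to oxidize. Both effects would raise the oxidized share in treated animals only.

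The drug also lowers HDL, the main lipoprotein in chow-fed mice. HDL carries paraoxonase and accepts oxidized lipids from LDL, so the remaining LDL may have less protection just as oxidative pressure rises. If we have half as many particles and each is twice as likely to be oxidized, the concentration per milliliter is unchanged. If each is four times as likely, it doubles. Those numbers are only illustrations, but because the starting share is small, there is ample LDL left to allow either. The risk is that our supposedly depleted serum contains as much oxidized LDL as the control, or more.

Injection acidity and oxidation after bleeding are much less worrying. The vehicle is pH-matched, and both sets of sera stay cold and are assayed blind that day, so neither should create much of a gap.

We should plan on roughly as much oxidized LDL per milliliter as in vehicle serum, and possibly more, with one to two times as a working range. We can be fairly confident that assuming half is unsafe, though the actual ratio is quite uncertain. Before ordering the full cohort, let us measure oxidized LDL directly in a small pilot with an assay suitable for mice, then use that result to center one twofold dilution series for both groups.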